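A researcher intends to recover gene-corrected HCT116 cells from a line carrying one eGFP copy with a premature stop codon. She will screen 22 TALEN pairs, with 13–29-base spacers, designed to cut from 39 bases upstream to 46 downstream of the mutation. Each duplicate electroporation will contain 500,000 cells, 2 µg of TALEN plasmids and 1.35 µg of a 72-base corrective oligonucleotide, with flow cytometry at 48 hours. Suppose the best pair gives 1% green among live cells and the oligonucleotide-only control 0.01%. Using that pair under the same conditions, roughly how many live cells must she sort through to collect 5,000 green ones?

Let's start with the arithmetic: at one green cell per hundred live cells, 5,000 requires 500,000. Now suppose she sorts that many and comes away short, or with the wrong cells, despite good controls. We can work backwards to see what might have been missed.

At the last step, could the green events be something other than corrected cells? The oligonucleotide-only control cannot show autofluorescence caused by TALEN toxicity, or a nuclease-induced in-frame deletion that removes the stop codon. But the signal is a hundred times that control, live gating removes most damaged cells, and eGFP tolerates few internal deletions. These events would have to make up a substantial share of the positives to matter, which is unlikely. Sequencing recovered cells can confirm the exact correction.

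Further back, each cut position uses a different TALEN pair, so a poor position might really be a poor nuclease. That could mislead us about how correction depends on distance. However, she is reusing the winning pair under the same conditions, and its measured yield already includes both its activity and its position. Picking the best of 22 may flatter it slightly, but 1% is well above background and easily counted, so we have no reason to expect a large drop.

Finally, cells counted as green can be lost through sorter aborts or during collection. That is normally a modest loss. At an illustrative 80% recovery, we would need 625,000 live cells.

So she should expect to sort through roughly 500,000 live cells at 48 hours, with about 600,000 to 700,000 providing a practical margin. We don't subtract the 0.01%, since she is collecting all green cells. Because electroporation kills some of the starting cells, pooling two or three reactions is sensible.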